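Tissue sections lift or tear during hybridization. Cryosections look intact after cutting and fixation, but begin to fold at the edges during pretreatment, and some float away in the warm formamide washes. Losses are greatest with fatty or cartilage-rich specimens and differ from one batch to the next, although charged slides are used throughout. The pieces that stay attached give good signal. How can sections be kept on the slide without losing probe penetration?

The likeliest cause is weak initial adhesion, since fat and cartilage grip charged glass poorly and slides vary with age and lot. Your signal is good, so improve attachment first, then ease the treatment.

- Sections may be too wet or the slides too old. Cut at 10 to 12 µm onto fresh Superfrost Plus Gold or similar slides, air dry for an hour, and bake for 30 minutes at 60°C.
- Pretreatment may be too harsh. Postfix in 4% paraformaldehyde for 15 minutes, dehydrate through ethanol and dry again. Halve the proteinase K, refix for 10 minutes afterwards, and avoid boiling retrieval.
- Washes may be pulling at loose edges. Let coverslips float off in buffer, and move slides gently between prewarmed jars without shaking.

To tell these apart, run adjacent sections of your worst specimen on old and fresh slides, with and without baking, at full and half protease. Inspect after each step and include a positive control probe. Keep the mildest digestion that preserves signal in the tissue centre.

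Cut fatty blocks colder, around minus 30°C, because wrinkles made during cutting become lifting points later. If cartilage still detaches, try chrome alum gelatin coating or tape transfer, checking background. For fatty tissue, free floating hybridization of thicker fixed sections is a useful fallback.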